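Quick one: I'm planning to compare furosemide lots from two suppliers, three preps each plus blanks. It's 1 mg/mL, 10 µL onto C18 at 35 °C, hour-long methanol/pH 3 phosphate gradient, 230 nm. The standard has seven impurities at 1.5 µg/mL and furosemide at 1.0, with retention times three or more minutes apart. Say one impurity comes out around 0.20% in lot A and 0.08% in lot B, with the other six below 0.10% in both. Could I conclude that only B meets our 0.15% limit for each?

Let's start with the scale: 1.5 µg/mL against 1 mg/mL is 0.15%, so each impurity has its own standard right at the limit. Lot A gives about 1.3 times that area and B about half, and differing UV responses are already accounted for.

Now we follow the material. Methanol, phosphate and vials could contribute background, but the blanks would show it. Acid and warmth can hydrolyse furosemide, but under an hour at pH 3 and 35 °C is mild, and breakdown during migration would give a similar smear in both lots.

Bench light matters more, because dissolved furosemide photodegrades. To fail A falsely, it must add at least 0.05 percentage points to this particular peak. With matched handling, that would mean most of B's peak was also artefact, and it still couldn't explain the 0.12-point gap. Fresh solutions in amber glass, as is usual for furosemide, make that unlikely, and continuing breakdown would show as a rising peak across these hour-long runs.

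So yes, with that ordinary handling, clean blanks and agreeing preps, we can conclude that only B meets the 0.15% limit for each of the seven impurities. A fails on the one at 0.20%.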